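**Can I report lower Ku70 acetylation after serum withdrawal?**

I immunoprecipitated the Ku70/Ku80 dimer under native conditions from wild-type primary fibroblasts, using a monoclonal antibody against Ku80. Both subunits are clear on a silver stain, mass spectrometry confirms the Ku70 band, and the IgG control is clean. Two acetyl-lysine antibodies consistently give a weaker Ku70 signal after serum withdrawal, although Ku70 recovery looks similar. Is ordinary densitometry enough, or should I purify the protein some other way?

Ordinary densitometry is enough, and you can keep your purification.

A weak acetylation signal calls for a different preparation when the subunit being measured carries a terminal tag, because the added sequence can suppress the modification. In that case you would recover the untagged subunit through a stable partner. Your cells are wild type and your antibody binds endogenous Ku80, so neither subunit has a tag that could interfere.

Use exposures within the linear range and subtract the local background. For each lane, divide the acetyl-lysine signal at Ku70 by total Ku70 from the same eluate, measured in a second fluorescence channel or on a parallel blot. Do this even though recovery looks similar by eye. Then divide the ratio for the serum-deprived sample by the ratio for its matched control. Show the values from independent cultures, and keep the two antibodies separate, as they may see different lysines.

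If the decrease remains after normalization, report that serum withdrawal lowers the detectable acetylation of Ku70 in the Ku dimer.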